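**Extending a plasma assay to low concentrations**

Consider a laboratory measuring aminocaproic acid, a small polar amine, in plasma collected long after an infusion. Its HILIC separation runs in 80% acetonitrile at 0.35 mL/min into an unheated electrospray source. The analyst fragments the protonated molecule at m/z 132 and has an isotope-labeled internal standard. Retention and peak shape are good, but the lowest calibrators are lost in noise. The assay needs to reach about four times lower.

The first task is to find out which ion carries the analyte. Under these conditions an amine can emerge mainly as [M+ACN+H]⁺, an acetonitrile adduct 41 units above the expected mass. Incomplete desolvation probably contributes. Turning up the nebulizing gas, the customary remedy for weak peaks, may increase total signal while driving [M+H]⁺ below detection. Faster LC flow shifts the balance the same way.

Begin with full scans of a standard eluting from the column at the intended flow and composition, since flow injection can make the protonated share look larger. Record the absolute intensities at m/z 132 and 173, and calculate R = I(132)/I(173). Repeat at several nebulizing gas settings and LC flows. A falling R with a steady or growing sum points to a shift between species.

Next, apply strong drying gas and a hot desolvation line. Such attempts at declustering may recover only part of the protonated ion, and substantially reducing the acetonitrile sacrifices HILIC retention. If R remains well below one, take the adduct as the preferred precursor. This can lower the quantification limit severalfold. An assay that must use [M+H]⁺ needs lower gas and liquid flows at the nebulizer instead.

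Acquire a product spectrum of 173 and select two fragments of the analyte's skeleton, as simple loss of acetonitrile is less selective. Monitor the internal standard's corresponding adduct, calibrate on area ratios to compensate for variable formation, and hold the source settings constant.

Finally, compare calibration slopes, matrix factors and real sample concentrations wherever both precursors are measurable. Extend the curve to the required limit and demonstrate accuracy within ±20% and a CV of 20% or less there.

This approach rests on narrow evidence, from tranexamic acid on one instrument model. Other amines, heated probes and different source geometries may favor [M+H]⁺, which should be kept whenever it performs better in plasma.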